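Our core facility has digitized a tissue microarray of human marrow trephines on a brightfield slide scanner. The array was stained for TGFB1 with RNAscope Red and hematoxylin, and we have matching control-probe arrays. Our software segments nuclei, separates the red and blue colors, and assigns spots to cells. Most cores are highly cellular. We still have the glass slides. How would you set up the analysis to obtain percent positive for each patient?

Your scanner faces the same obstacle as a person at the eyepiece. In cellular marrow, dense blue nuclei obscure small red spots, and color separation cannot be trusted to recover them. The software will probably find the strong expressers and label many weaker cells negative.

The essential addition is a second scan of the same glass in the TRITC/Cy3 channel, where the red reaction product fluoresces. If your scanner lacks fluorescence, use a widefield microscope. Register the two images, keep brightfield for cell outlines, and move spot detection to fluorescence, leaving boundary spots unassigned.

Acquire the negative-probe array with identical settings, and tune detection until under 1% of its cells qualify. Treat diffuse signal, or signal also present in green, as possible autofluorescence. Accept "not detected" only in cores whose positive control shows intact RNA.

Support for this masking is qualitative and comes from mouse marrow, so score your cells both ways. The share of fluorescence positives that brightfield missed is your undercount. Report each patient's percentage from fluorescence, after confirming that small threshold shifts do not change your conclusions.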